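A cell can be too badly hurt to show you that it's hurt. Fly geneticists meet this when they trigger cell death in larval tissue and follow a stress reporter. After a short pulse and recovery, dying cells display it. After a long pulse and recovery, mainly survivors do, probably because advanced death depletes the reporter. More injury can mean less signal.

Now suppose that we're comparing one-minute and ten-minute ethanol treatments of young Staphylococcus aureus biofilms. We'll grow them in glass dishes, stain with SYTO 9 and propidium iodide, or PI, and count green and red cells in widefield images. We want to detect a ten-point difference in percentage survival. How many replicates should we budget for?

Before you calculate, notice that we're assuming the damage signal lasts as damage advances. If it fades, every replicate inherits the same error. PI is our stress reporter, and ten minutes is our long pulse. Should that exposure empty more cells of nucleic acids, more will escape PI, and we might decide that the extra time achieves nothing.

The flies can't tell you what those cells will look like. It happens that SYTO 9 also binds around the perimeter, and stays there despite PI. Apparently empty cells can thus become green rings, which widefield shows as live dots. Unless there's substantial extracellular PI, read green as “at most this many survived” and red as “at least this many were damaged”.

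Results vary among labs, so spend your first dishes checking the green cells by structured illumination. Measure the hollow share separately for each exposure, and move those cells into the damaged class. Then calculate your replicate number from the variation in corrected intact fractions, and reserve matching dishes for colony counts.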